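When testing whether a motif matters for peroxisomal import, it is natural to mutate it, image cargo with everything natively expressed, and call the motif dispensable if import looks normal. In oleate-induced Saccharomyces cerevisiae, this misses a real defect. Cells lacking the Pex13 KPWE motif (Pex13 ∆2–13) show no obvious PTS2 import defect at native levels of the carrier Pex7. With about tenfold less Pex7, they have a pronounced PTS2-specific defect, while wild type still imports normally. Native Pex7 abundance hides the defect.

Even at native expression, the mutant accumulates Pex7 in the peroxisome-containing membrane fraction. This enrichment disappears without the PTS2 receptors Pex18 and Pex21 but changes little without Pex5 and Pex9. In Pex13 hydrogels, free Pex7 needs the motif to enter efficiently, whereas the receptor–cargo complex does not. The likely explanation is that Pex7 gets in but returns poorly from the matrix, with spare Pex7 and new synthesis covering the loss. That mechanism isn't established, and complexes could instead be stalling on the way in.

When a mutant looks normal, lower Pex7 about tenfold and retest. Insert a tetracycline-responsive riboswitch just upstream of the PEX7 start codon, and induce for 16 hours at 30 °C in 1% yeast extract, 2% peptone, 2% glycerol, 0.1% oleic acid and 0.25% Tween 40 with 250 µM tetracycline. Image mutant and wild type side by side at both Pex7 levels, with POT1–GFP as the PTS2 cargo and RFP–FOX2 as the PTS1 control. Blot the same cultures to confirm that both strains have similarly reduced Pex7, using a single C-terminal FLAG tag.

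Fractionation works for detecting trapped carrier at native expression. Clear lysates at 2,000g, pellet membranes at 20,000g, solubilize them, immunoprecipitate Pex7–FLAG, and compare pellet with total in mutant and wild type, using the receptor-pair knockouts as controls. Pelleting doesn't show which side of the membrane Pex7 is on, so use protease protection before placing it in the matrix.

This masking is known for this deletion, cargo and growth condition. For other motifs, recycled carriers or organisms, including human cells, it isn't established, but neither can you assume it is absent. Start there with the same tenfold reduction, weakening it if wild type fails. Native expression is still enough when a defect is already clear, as with receptor knockouts.

If only the mutant's carrier-dependent cargo fails at matched low carrier levels, report that the motif is required when carrier is limiting. Do not call a motif dispensable from normal import at native carrier levels; lower the carrier and retest first.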